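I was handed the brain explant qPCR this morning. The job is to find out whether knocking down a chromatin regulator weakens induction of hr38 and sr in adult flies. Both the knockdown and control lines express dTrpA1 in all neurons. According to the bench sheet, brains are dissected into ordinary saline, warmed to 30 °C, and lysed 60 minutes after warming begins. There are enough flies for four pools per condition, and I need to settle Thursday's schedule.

How quickly activity-induced mRNA builds up in a fly brain depends on the stimulus. High KCl is the slow case. An hour of it leaves hr38 up only two- to threefold and sr barely raised, with stress genes making up most of the response. If I were using potassium, I would move the harvest to about 90 minutes.

These brains, though, stay in ordinary saline and fire because heat opens dTrpA1. Could being dissected slow them anyway? Dissection alone does not cause that lag, and explants driven thermogenetically give a clear marker response within the hour. So 60 minutes is right, and I will follow the sheet.

I will stagger the pools so that each gets exactly an hour before lysis. Alongside them I will run the usual controls: freshly dissected brains, unwarmed brains held equally long, and warmed brains lacking dTrpA1. After normalizing hr38 to a stable reference gene, I will calculate induction within each genotype and compare the two, with sr as supporting evidence.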